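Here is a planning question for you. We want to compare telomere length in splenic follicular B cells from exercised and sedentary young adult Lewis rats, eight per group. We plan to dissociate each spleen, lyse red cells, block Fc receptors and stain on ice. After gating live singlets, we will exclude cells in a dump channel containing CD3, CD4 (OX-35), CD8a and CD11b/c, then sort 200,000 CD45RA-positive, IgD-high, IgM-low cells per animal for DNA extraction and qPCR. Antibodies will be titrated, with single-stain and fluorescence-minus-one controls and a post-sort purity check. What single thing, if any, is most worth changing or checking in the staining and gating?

My first concern is whether the dump channel removes the cells I want. Rat CD4 is on monocytes and macrophages as well as T cells, and CD8a is on many NK cells, but losing those is welcome here. Follicular B cells should be negative for both and for CD3, and essentially negative for CD11b/c. CD45RA would be a poor B cell marker in humans, but in rats the usual antibody, OX-33, is B cell restricted, so the positive gate makes sense.

Next I think about the marginal zone, which is large in rat spleen. Those cells could have a different replicative history, but they are IgM-high and IgD-low, so the gate already excludes them, along with the most immature arrivals from marrow. Switched cells and most germinal centre cells fail the IgD requirement. Fc block and cold staining deal with nonspecific binding and immunoglobulin capping, while titration and the planned controls cover spillover and gate placement.

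That leaves late transitional cells. As I recall, some recently formed rat B cells still carry CD90 after becoming IgD-high and IgM-low, so they would enter my gate, and exercise might shift their share. Is that worth another colour? They are the immediate precursors of naive follicular cells, with little division in between, so I expect similar telomeres. Even if I assume a generous ten percent length difference and a ten-point shift in frequency between groups, the mean moves by about one percent. That is well below what telomere qPCR can resolve with eight animals per group. The same arithmetic disposes of a few percent of stray cells, and the purity check would reveal anything gross.

Finally, 200,000 cells at roughly 6 pg each hold about 1.2 µg of DNA, ample even with poor recovery, so I have no reason to widen the gates for yield.

I see little risk that this staining and gating would create or hide a detectable telomere difference, and I would go ahead as planned.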